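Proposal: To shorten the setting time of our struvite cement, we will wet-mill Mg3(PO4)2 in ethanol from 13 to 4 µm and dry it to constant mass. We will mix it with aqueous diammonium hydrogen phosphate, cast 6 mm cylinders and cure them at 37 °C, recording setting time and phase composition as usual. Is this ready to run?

Review: Leftover ethanol would be the common objection, but drying to constant mass deals with it. I paused instead over the large jump in reactivity, since forcing a step can strengthen a harmful side effect until output falls. In bacterial mating, for example, surplus DNA donors can kill the recipients they were meant to modify.

This mineral has such a reversal in water-free glycerol pastes, where fine powder gives dittmarite at the expense of the more hydrated struvite. The probable cause is that tight pores and a hardened skin hold back incoming water. That requires a paste which starts without water and must acquire it from outside.

Your mixing liquid is aqueous, so every grain is wet before setting begins, and there is no glycerol to displace. The advice to keep the powder coarse doesn't carry over, and milling is the ordinary way to speed such a cement. Mill to 4 µm, cast and measure as written.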